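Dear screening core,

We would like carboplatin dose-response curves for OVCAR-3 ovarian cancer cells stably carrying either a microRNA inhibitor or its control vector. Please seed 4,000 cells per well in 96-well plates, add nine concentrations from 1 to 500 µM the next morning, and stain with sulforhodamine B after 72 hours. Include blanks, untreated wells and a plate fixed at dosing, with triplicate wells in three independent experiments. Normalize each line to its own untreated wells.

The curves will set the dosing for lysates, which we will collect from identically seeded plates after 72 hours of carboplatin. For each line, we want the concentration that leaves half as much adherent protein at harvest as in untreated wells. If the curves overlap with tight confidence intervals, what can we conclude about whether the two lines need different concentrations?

Sulforhodamine B stains the protein fixed to the well, and your target is half as much adherent protein as in untreated wells. With the same seeding and the same 72 hours of exposure, the assay measures almost exactly what you want to control.

My first concern would ordinarily be growth rate. If the inhibitor slows division, the two lines could give matching curves while differing in how much of the loss comes from arrest and how much from death. Carboplatin can also leave enlarged, arrested cells, so half the protein need not mean half the cells. Both points would limit a claim that the microRNA has no effect on drug sensitivity. Neither changes your dose, because protein in an enlarged cell goes into the lysate too, and any growth difference should recur on the lysate plates. Normalizing each line to its own untreated wells is therefore right, and the plate fixed at dosing will help describe the response without needing to enter that calculation.

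Dying cells that float away take their protein with them, which suits your definition as long as both procedures discard them. Adding fixative directly to the medium could retain loose cells that a rinse before lysis would remove, so there is a small risk of overestimating the harvest. Serum protein can also stain, but the blanks account for that background. Carboplatin slowly reacts in medium, though I expect this to happen equally for both lines and both sets of plates.

That leaves whether the curves locate the halfway point. I expect 1 to 500 µM to bracket it for OVCAR-3, and tight intervals across three independent experiments would leave room for only a small difference between the lines. They would not prove exact equality, which you do not need.

If the curves overlap as they pass through 50%, I would conclude with good confidence that the lines do not need different concentrations for this harvest. We should run the assay as requested, rinsing before fixation as you will before lysis, and you can dose both lines at the concentration where the fitted curves cross half of the untreated signal.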